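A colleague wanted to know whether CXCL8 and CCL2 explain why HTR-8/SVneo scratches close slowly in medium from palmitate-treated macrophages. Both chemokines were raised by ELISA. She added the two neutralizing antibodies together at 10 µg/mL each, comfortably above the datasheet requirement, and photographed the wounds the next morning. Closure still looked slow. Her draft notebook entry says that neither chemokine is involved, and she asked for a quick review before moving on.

This attempt cannot exclude either chemokine. Trophoblasts seem to migrate best with ordinary amounts of both, and to slow down with either a surplus or a shortage. Her dose may have swapped one for the other. The datasheet describes blockade and cannot tell her which dose restores migration.

She should repeat the scratches aiming to bring the signal back to control level. Each antibody, and the pair, should be tested at 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, shifted for potency and chemokine load. Every dose belongs in both palmitate and vehicle conditioned media, alongside isotypes matched for total IgG and a serum positive control.

Rescue is the closure gained over isotype in treated medium, divided by the gap between the two media with isotype. She should take the lowest dose scoring near one that spares the control, then confirm it and adjacent doses on fresh batches. Rescue that fades as controls slow, with inert isotype, would suggest overshoot. This explanation rests on limited evidence, and graded recombinant chemokines in control medium would test it.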